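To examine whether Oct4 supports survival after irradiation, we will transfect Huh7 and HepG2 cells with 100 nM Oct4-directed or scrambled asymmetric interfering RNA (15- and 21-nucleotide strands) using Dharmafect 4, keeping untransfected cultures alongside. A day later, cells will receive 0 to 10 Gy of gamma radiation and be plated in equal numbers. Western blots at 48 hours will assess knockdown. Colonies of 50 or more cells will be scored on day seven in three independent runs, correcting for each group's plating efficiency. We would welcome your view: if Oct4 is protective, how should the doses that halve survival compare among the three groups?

Knockdown must overlap with the damage response. Irradiation at 24 hours may precede maximal depletion, but RNA interference usually acts substantially within a day and lasts several more, covering repair and the first divisions. Partial depletion would shrink the difference without reversing it.

The scoring time is tighter. Reaching 50 cells takes nearly six doublings, or one every 30 hours over seven days. These lines double in roughly 24 to 48 hours, and irradiation adds delay, so some survivors will be missed. Plating efficiency corrects baseline losses only partly if knockdown also slows growth, which could exaggerate sensitisation. Parallel plates scored at about day 14 would distinguish delay from killing.

Equal seeding may leave almost no colonies at 10 Gy, but half survival probably falls at roughly 2 to 4 Gy, where counts should be usable.

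If Oct4 is protective, the dose that halves survival should be lowest in Oct4-depleted cells, with scrambled and untransfected cells higher and similar to each other, within each line. Knockdown versus scrambled is the decisive comparison, since a lower value for scrambled than untransfected cells would indicate sensitisation by transfection itself. Day-seven values may underestimate all three doses, so the later count should establish the size of the effect.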